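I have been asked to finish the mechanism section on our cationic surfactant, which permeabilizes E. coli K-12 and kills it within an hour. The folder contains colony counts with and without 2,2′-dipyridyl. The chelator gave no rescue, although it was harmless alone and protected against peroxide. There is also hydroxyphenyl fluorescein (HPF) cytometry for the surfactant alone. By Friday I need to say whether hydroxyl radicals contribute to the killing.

Survival with a chelator tells me about radicals only if the chelator lowered them in those cells. Alongside a membrane-active compound, otherwise harmless dipyridyl can increase the radical signal, DNA breaks and death. Neither control in my folder would catch that, so I need HPF from co-treated cells. Evidence for this reversal is narrow and other labs' results are mixed, which is why I must check our surfactant itself.

I will cross solvent and surfactant with 0, 250 and 500 µM dipyridyl in three independent cultures, measuring colony-forming units (CFU) and HPF throughout, with no-dye controls. At each dose, killing is log10(CFU without surfactant / CFU with surfactant).

If signal and killing both drop, radicals may contribute. If killing persists at baseline signal, they are probably unnecessary. If the signal holds or climbs, I cannot decide.

Whatever happens, I will compare both readouts with and without oxygen, omitting chelator and using anaerobic starters and purged medium. For now, my draft will call the question unresolved because suppression was never verified.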